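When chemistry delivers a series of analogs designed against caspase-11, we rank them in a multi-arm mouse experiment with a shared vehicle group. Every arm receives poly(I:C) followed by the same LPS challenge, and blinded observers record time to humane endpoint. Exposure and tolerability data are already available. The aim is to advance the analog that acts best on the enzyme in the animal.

These survival times reflect two sensors. Poly(I:C) induces caspase-11, which detects cytosolic LPS, but TLR4 can remain necessary for death at moderate doses. A challenge that spares most caspase-11 knockouts may therefore rank a TLR4 blocker first.

1. Prime wild-type, *Tlr4*−/− and *Casp11*−/− pilot mice with 10 mg/kg poly(I:C) intraperitoneally. After seven hours, give ultrapure O111:B4 LPS in PBS by that route, bracketing 25 mg/kg. Bracketing matters because this estimate rests on a single colony.
2. Adopt the smallest dose at which *Tlr4*−/− mice consistently reach endpoint. This is the decisive step, because TLR4 blockade alone can then no longer rescue an arm.
3. Check that *Casp11*−/− mice still outperform wild types, even if just one in four survives. If no dose satisfies both requirements, survival cannot rank caspase-11 activity.
4. Observe past 48 hours, since losing TLR4 can postpone death by about a day.
5. Retest the leading analogs against vehicle in *Tlr4*−/− mice, because delay alone can improve a ranking. Add enzyme assays, as downstream inhibitors could also protect.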